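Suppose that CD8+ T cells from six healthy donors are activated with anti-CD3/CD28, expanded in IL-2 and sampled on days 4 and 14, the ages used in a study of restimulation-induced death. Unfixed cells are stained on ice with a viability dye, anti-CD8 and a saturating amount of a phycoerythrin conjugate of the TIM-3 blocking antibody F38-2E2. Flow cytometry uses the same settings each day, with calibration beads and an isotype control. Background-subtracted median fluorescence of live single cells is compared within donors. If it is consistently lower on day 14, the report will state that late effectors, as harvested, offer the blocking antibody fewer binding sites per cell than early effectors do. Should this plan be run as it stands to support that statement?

The statement concerns the number of sites available to one antibody on cells as harvested, so the issue is whether lower fluorescence could arise without fewer such sites. Instrument drift over ten days could do that, but fixed settings and calibration beads address it. Day 4 blasts are likely to have more autofluorescence and nonspecific binding, which the isotype control and background subtraction address, while gating removes dead cells and doublets. Saturating antibody makes the signal follow site number, and staining on ice limits internalisation and shedding during the assay.

Cell size deserves thought, because day 14 cells will probably be smaller and could carry less TIM-3 at an unchanged surface density. That would undermine a claim about density, but the claim is about sites per cell, which is what whole-cell fluorescence reflects.

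A subtler risk is that a blocking antibody may compete with natural ligands. Bound ligand or a partner such as CEACAM1 could hide the epitope more on one day than the other, and TIM-3 could also be shed during culture. Either would complicate a conclusion about how much TIM-3 the cells make. However, a masked or shed epitope is not on offer to the antibody, and the stain uses the very clone named in the claim, on unfixed cells. These are possible explanations for the stated result and would leave it true.

Finally, a median could conceal a bright minority, but it fairly describes the typical cell. Comparing within donors removes baseline differences between people, and a fall in all six would give a two-sided sign-test probability of about 0.03. The wording claims neither an absolute site count nor an effect on restimulation-induced death.

The measurement matches the proposed statement, and the plan should be run as it stands.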